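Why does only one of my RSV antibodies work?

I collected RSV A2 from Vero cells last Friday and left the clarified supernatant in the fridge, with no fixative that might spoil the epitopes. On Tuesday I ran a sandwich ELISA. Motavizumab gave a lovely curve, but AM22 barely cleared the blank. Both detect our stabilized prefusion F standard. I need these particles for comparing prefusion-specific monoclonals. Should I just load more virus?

Best answer: Make a fresh batch, because your F has most likely refolded. Motavizumab recognizes either shape, whereas AM22 needs the prefusion one, which largely disappears from unfixed A2 within three days in the fridge. Nothing reverses that. Sample from about 60 hours after infection and harvest when calibrated AM22 binding is highest relative to motavizumab. Scrape, clarify cold, skip sonication and run your comparison that day. For later use, fix immediately for 12–24 hours at room temperature. Try a formaldehyde series spanning roughly 0.02–0.18%, and pick the middle of the range that preserves both signals.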